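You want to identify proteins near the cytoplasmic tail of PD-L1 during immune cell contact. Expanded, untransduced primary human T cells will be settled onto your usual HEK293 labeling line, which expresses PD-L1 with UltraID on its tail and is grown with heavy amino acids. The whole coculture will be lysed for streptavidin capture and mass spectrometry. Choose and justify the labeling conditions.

Model answer: Mixing two proteomes is the obvious concern, but the heavy amino acids identify the proteins from HEK293 cells.

The primary cells also raise the question of whether a routine dose is being carried to an unfamiliar target. If that target needs more input, genuine activity can go unrecorded. UltraID inside expanded T cells can indeed stay at background after the standard pulse, which is why such work starts at 500 µM biotin for 16 hours. For that to apply, the T cells must be doing the labeling. Here they carry no UltraID and only provide contact, while the reaction occurs in the usual cell line.

Use the ordinary conditions. Once contacts have formed, add 50 µM biotin for 10 minutes at 37°C, wash thoroughly and lyse. Capture the biotinylated proteins and compare the heavy peptides with those from a matched control-fusion coculture.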